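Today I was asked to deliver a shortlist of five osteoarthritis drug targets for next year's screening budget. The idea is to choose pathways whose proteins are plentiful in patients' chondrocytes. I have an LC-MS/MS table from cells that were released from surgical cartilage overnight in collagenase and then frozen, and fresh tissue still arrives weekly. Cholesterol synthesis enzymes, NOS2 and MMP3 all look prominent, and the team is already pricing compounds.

The shortlist depends on whether those levels existed in the patient. These cells were alive throughout digestion, which itself raises NOS2 and MMP3 and can lift cholesterol enzymes severalfold. They may still matter in disease, but this table cannot settle it. Repeating the isolation faster with translation blocked would leave signaling and protein turnover running.

I need new samples fixed ahead of the enzymes. I will have fresh fragments held in 0.1% paraformaldehyde at 4°C for 2 hours and washed in PBS. An hour of 0.1% pronase and a night of agitation in 0.1% type I collagenase, both at 37°C, will still release the cells, leaving roughly 7,000 quantifiable proteins to choose from.

For several donors, I will also fix a matched half only after digestion. Any candidate at least 1.5-fold higher there, with Benjamini-Hochberg adjusted P below 0.05 in paired tests of log2 intensities, gets flagged as induced by isolation. I will rank using the halves fixed first. Since those only approximate the native state, I will stain tissue sections for the finalists before we order compounds.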